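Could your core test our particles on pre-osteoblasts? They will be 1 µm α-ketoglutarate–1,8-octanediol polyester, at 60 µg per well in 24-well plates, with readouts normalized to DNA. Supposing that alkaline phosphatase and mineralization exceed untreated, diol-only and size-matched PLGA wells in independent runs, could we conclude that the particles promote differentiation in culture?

Simply having more cells wouldn't explain that result, because you normalize to DNA.

With any degradable material, we ask whether its other building block could distort the response, since cells receive that too. Trouble would be expected from a component that they tolerate poorly. In this polymer family, 1,10-decanediol gives particles that suppress differentiation, probably partly through toxicity, so choosing it for slow release backfires.

Yours uses octanediol, which these cells tolerate well, at a size and dose where the particles promote differentiation. Your controls already cover the free diol and the addition of particles. So yes, that conclusion would stand. Send the particles when they're ready, and we'll run the plates as you describe.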